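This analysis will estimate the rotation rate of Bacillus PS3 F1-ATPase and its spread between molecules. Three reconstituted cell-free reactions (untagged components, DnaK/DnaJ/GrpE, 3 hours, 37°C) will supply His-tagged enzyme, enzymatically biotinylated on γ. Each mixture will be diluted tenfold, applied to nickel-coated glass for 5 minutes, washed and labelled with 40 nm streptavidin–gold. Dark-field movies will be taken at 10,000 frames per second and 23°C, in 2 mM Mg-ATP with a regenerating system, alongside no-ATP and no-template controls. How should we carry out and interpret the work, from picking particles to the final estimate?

My first question is whether unpurified cell-free enzyme would rotate differently. The subunits have the same sequences, need no special modification for catalysis, and assemble readily. With untagged translation components, nickel capture and washing provide purification on the glass. Incomplete complexes should mostly reduce the number of rotors, so I see little reason to expect a shifted speed.

I also consider the probe and camera. A 40 nm bead adds little drag, and 2 mM ATP is saturating. At roughly 130 to 180 revolutions per second, I would have about 55 to 75 frames per turn, enough to resolve three dwells. Mg-ADP inhibition matters more: pauses lasting seconds occur despite ATP regeneration and would greatly lower a whole-movie average.

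I would proceed as planned, selecting particles by preset criteria: single-bead brightness, a stable, roughly circular orbit and sustained anticlockwise rotation viewed from the membrane side, without selecting on speed. Both controls should lack directed rotation. I would track centroids, correct drift and ellipticity, unwrap the angle, and fit revolutions against time during active runs, retaining millisecond catalytic dwells but reporting pauses beyond about 0.1 seconds separately. A few hundred turns per molecule would bring stochastic error to a few percent. I would report the mean of molecular rates, its uncertainty across the three reactions, and the between-molecule standard deviation after subtracting within-molecule sampling variance. I expect roughly 150 revolutions per second for active enzyme at 23°C, with the spread an upper bound on intrinsic heterogeneity because attachments also vary.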